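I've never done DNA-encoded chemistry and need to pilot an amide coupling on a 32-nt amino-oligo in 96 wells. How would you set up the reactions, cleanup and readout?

I'd start with DMTMM coupling, ethanol precipitation and LC-MS. Try a few wells first, then screen acids in duplicate, including no-acid and known-good-acid controls.

1. Dispense 1 to 2 nmol oligo in 10 µl of 250 mM borate, pH 9.4, into a polypropylene V-bottom plate. Remove any Tris or ammonium salts beforehand, since they compete.
2. Add 2 µl of 200 mM acid in DMSO, then 2 µl of freshly dissolved 200 mM aqueous DMTMM chloride. Seal, mix and leave overnight at room temperature.
3. Add 0.1 volume of 5 M NaCl and three volumes of cold ethanol. Chill at −20 °C for an hour, then spin at 3,000 to 4,000 g for 45 minutes. Wash with cold 70% ethanol. Pellets may be invisible, so keep the supernatants.
4. Dissolve in 50 µl water and analyse about 100 pmol by ion-pair LC-MS in negative mode. The expected mass gain is the acid's mass minus 18 Da. Estimate conversion from peak areas and check DNA recovery separately. Above 70% conversion is a reasonable target.

For sluggish acids, dose again or try EDC/HOAt/DIPEA in MOPS at pH 8. If acids precipitate, raise DMSO towards 40 to 50%. Without LC-MS, ion-pair HPLC at 260 nm will show conversion, but send representative products out for mass confirmation.

If you can't spin plates, SPRI beads are an option, but single strands this short bind poorly. Start at final concentrations of 7.5% PEG and 54.5% isopropanol, and allow for losing roughly a third. Modified oligos may bind differently, so check recovery first.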